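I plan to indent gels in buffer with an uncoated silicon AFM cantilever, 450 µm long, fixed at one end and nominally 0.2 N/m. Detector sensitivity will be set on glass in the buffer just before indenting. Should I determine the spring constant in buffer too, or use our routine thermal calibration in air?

People often worry about liquid changing the optical path, but your sensitivity step already covers that.

You would still be carrying a stiffness from one medium to another, which fails if the medium alters the material or a tension stored in it. Slender printed IP-PDMS beams clamped at both ends, for instance, can soften about sixfold when submerged and need calibrating wet. Relaxation of shrinkage tension is the proposed reason.

Your lever offers neither route. Its free end means that it can't be held taut along its length, and silicon doesn't swell or soften in ordinary buffer. Its resonance will fall and broaden, but that comes from the fluid's added mass and drag, which leave the static spring constant unchanged.

Go with the routine calibration in air, where the sharper thermal peak is easier to fit. Combine that spring constant with the sensitivity you set on glass, and indent as planned.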